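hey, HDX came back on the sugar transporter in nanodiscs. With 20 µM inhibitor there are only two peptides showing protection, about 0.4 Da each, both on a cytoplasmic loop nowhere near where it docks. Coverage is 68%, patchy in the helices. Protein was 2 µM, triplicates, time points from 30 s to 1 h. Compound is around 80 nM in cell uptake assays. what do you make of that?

My best bet is that the inhibitor binds and shifts the transporter's conformational balance, with the loop reporting that change. Cytoplasmic loops often gain protection when the inner gate closes. It says little about the docking pose, because the pocket may be in your coverage gaps or in helices that barely exchange within an hour.

Next likeliest is partial occupancy. Although 20 µM sounds ample, cell potency isn't a Kd in nanodiscs, lipid can soak up compound, and dilution into D2O lowers the concentration unless the labelling buffer contains it too. Noise is also possible, since 0.4 Da is near typical significance cutoffs.

Look at the existing uptake plots first. I'd believe the effect if the peptides overlap and show protection at consecutive time points, well beyond replicate scatter. Then check whether any pocket peptides take up enough deuterium without inhibitor to reveal protection.

For the repeat, use 20 and 100 µM during labelling, solubility permitting, with matched DMSO and any coupling ion. Add 4 h and overnight points if the protein survives, plus a known inhibitor for comparison. Nepenthesin II digestion and zirconia lipid removal may improve coverage. If the compound enters through the bilayer, a short, saturated lipid like DMPC might limit its access. If that's what your discs contain, compare binding in a native-like mixture before raising the dose further.

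If the pocket stays silent, mutate two or three predicted contacts and a loop residue, then measure IC50s in the mutants that still transport. That tests the docked site against direct loop binding.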